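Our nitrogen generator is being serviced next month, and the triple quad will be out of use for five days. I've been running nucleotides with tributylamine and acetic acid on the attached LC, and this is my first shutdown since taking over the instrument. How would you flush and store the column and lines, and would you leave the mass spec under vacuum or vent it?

I'd leave it under vacuum, provided your model allows standby without nitrogen. Check the manual or ask the engineer, since some need continuous gas. If so, use a regulated dewar sized for five days, or vent by the manual's procedure.

While you still have nitrogen:

1. Disconnect the LC from the source and run to waste.
2. Flush the buffer lines, injector and column with 10% methanol in water, about 20 column volumes.
3. Wash with 20 volumes of methanol, then store capped in around 70% methanol, if the column instructions agree. Leave the lines in that too.
4. Switch off source voltages and heaters, let it cool, clean the spray chamber, then close the gas.

Keep that column dedicated to ion pairing, because tributylamine never completely washes out.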